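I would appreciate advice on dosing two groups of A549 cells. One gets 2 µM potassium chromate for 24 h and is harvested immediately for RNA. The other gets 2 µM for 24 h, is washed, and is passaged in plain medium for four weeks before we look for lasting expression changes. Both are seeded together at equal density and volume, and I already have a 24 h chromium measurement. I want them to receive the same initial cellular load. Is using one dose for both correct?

Lowering the first group's dose just because the second is cultured for weeks would spoil a match you already have. A lower acute dose can be needed when the comparison cells are continually redosed through repeated passages, since their chromium can settle below the first day's level. Your second group leaves chromate after 24 h, and the load you want to match is the one present at that moment. Until then, the groups are treated identically.

Go ahead with 2 µM for both. Prepare one batch of dosing medium, assign flasks to groups at random, and use the same timing and washes throughout. At 24 h, digest a sister flask from each group. Calculate concentration as chromium amount / (cell number × mean cell volume), and subtract the value for untreated cells. Your existing measurement is suitable for positioning the standards.

Carry untreated controls through the four weeks, so that changes due to time in culture can be separated from lasting effects of exposure. Division will dilute chromium during recovery, but that does not alter the starting match.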